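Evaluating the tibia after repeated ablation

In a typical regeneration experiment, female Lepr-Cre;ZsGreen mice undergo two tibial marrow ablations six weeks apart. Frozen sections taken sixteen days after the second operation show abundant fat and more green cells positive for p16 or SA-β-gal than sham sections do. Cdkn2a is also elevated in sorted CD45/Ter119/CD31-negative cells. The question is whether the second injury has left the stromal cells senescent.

Identify the stained cells before interpreting their number. Repeated injury drives stroma to form adipocytes, which stay green and are likely to carry most of both markers. Their flattened nuclei and thin rims are easily scored as stroma. The qPCR cannot resolve this, because the sorted fraction is mixed and has lost most mature adipocytes.

Stain each marker together with perilipin and LepR antibody, on adjacent sections if necessary, and trace every positive nucleus to its owner through a z-stack. Tally green cells as adipocytes, LepR-positive stroma lacking perilipin, or other cells. For each class in each mouse, record total cells (N) and positive cells (P) per marrow area.

P divided by the summed P shows which class holds the signal, whereas P/N shows how often that class is positive. Extra adipocytes with unchanged P/N indicate altered composition. Stromal senescence requires, at minimum, a stromal P/N above that of shams.

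Adipocyte predominance rests on limited evidence, so establish it in your own sections. Staining alone does not prove functional senescence in either class.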